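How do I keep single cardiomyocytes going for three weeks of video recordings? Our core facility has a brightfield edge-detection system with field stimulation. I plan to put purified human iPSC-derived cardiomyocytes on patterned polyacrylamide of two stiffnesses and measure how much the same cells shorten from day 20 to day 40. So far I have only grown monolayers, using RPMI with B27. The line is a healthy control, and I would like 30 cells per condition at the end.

Keep them in glucose-free lactate purification medium for the whole experiment, including replating. Your monolayer medium contains glucose, and returning to it is likely to give bigger, stronger cells for the first recording. The catch is that single cells on gels then tend to decline and die earlier, with the stiffer gel suffering most. Lactate-fed cells generally hold up better, possibly because they rely more on oxidative metabolism. Edge detection needs those same cells alive and contracting just as a force measurement does.

1. Make up glucose-free RPMI 1640 with 4 mM sodium DL-lactate, glutamine and insulin-containing B27. Apply it from about day 12 for four days to purify.
2. Leave the cultures in it, without any rest in glucose.
3. Transfer cells to the gels near day 17. Supplement with 5 µM Y-27632 and 5% KnockOut Serum Replacement, and remove both 24 hours later.
4. Give fresh lactate medium every other day until day 40.
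5. Store plenty of coordinates. The number needed is your final count divided by the fraction retained, so allow about 90 on a soft gel near 10 kPa. Use a trial run to find how many more the stiff gel requires.
6. Film on days 20, 30 and 40 at 1 Hz, watching for cells that outrun the stimulus.
7. Express each cell's shortening relative to its first recording and state how many cells remain. Otherwise, losing poor contractors can resemble improvement. If you add force measurements, use geometric means for them.

Not every lab sees this advantage, and the supporting evidence is limited to traction work in one healthy line. Put both media in your trial run and judge them at day 40 on each gel. Test separately before adopting a fatty acid medium or using a patient line, particularly a mitochondrial one.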